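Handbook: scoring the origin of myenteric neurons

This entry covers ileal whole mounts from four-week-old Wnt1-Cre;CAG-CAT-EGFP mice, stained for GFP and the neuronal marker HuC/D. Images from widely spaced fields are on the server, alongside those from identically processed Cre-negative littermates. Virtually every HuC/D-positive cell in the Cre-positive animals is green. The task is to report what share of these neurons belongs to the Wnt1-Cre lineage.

1. Look for unlabelled neurons, since reporters mislead when failed recombination or expression hides descendants. This one can miss olfactory receptor neurons, although experience differs between labs, so inspect your own fields.
2. Proceed with the existing cross. Virtually all neurons here are green, leaving no missing population for another reporter to reveal.
3. Set the threshold on the Cre-negative littermates to exclude background.
4. Divide double-positive cells by HuC/D-positive cells for each mouse, because animals are the replicates.
5. Report this as Wnt1-Cre lineage, since labelling records past Cre activity.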